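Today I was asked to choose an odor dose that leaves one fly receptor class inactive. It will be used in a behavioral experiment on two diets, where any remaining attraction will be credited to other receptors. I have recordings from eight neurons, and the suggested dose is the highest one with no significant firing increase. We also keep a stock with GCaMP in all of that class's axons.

Crediting other receptors requires this class to be silent, and eight recordings only put a ceiling on its response. Pooling thirty-six converging axons could improve signal-to-noise by √36, or sixfold, so both the microscope and the fly might detect this dose.

I'll image the terminals as one region, average repeats per fly, and dilute until ΔF/F matches solvent, checking postsynaptic neurons if possible. I'll choose a dose below that point. If the diets give different calcium signals, I'll compare their spike dose-response curves before blaming receptor sensitivity, because terminals can change independently.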